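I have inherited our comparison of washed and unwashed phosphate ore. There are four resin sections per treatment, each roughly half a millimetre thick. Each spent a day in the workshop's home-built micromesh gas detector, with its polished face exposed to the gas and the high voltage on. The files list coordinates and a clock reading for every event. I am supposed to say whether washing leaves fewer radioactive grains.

I should plot every spot's counts in about 25 equal time bins and compare treatments using only the steady sources. Above roughly 100 µm thickness, air pockets can mimic weak grains, so uneven embedding could masquerade as a washing effect. Neither spectra nor moving the sections would reliably expose them. Pockets tend to climb for hours and plateau, whereas dust and electronic discharges fade. Sparse traces stay unresolved. These patterns are known from one instrument, so I will check ours with a bubbly resin blank.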